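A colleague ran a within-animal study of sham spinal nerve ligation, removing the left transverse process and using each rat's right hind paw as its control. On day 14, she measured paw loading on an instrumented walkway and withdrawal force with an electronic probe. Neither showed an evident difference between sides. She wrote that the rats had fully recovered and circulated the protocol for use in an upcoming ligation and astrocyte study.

Her data support only a statement about threshold and loading. Two weeks after this surgery, both can be normal while the operated-side paw remains hyperalgesic. Her probe stops at withdrawal and never asks how strongly a rat reacts to greater force. The existing readings cannot supply that information, so the next cohort needs these changes.

1. Include age-matched naive rats, which show how responses drift with time and retesting. Test both hind paws in all groups preoperatively and at endpoint.
2. Work upward through plantar filaments from about 0.008 to 100 g, continuing well beyond withdrawal. Give five applications each, at least five seconds apart, and flag passive lifting.
3. Assign 0 to no response, 1 to slight contraction without movement, 2 to withdrawal, 3 to moving the body away and 4 to paw licking or biting. Average each filament's scores.
4. Locate threshold at a mean of 1.2 by linear interpolation.
5. Compute the area under max(mean score − 1.2, 0) between the paw's preoperative threshold and the strongest filament, holding the limits and force scale constant.
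6. Take endpoint minus preoperative area and replace negatives with zero. Review signed values too, because flooring raises even naive means.
7. Compare operated-side changes with naive changes, using Kruskal-Wallis and Dunn's tests across all three groups. Confirm that ligated rats score high and right paws show no excess. Present threshold and loading separately.

She can write "recovered" only if the sham-naive confidence interval excludes a meaningful excess, gauged from naive repeat testing. Otherwise she should say "surgical controls" or consider waiting four weeks. She should collect naive tissue whatever happens.

This effect rests on little evidence, and results elsewhere are mixed, so she should check it with her own strain, sex and surgical technique. She should also acknowledge that scars can unblind the scorer.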